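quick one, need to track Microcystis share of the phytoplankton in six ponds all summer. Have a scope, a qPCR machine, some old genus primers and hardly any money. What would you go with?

I'd use the microscope and report Microcystis as a share of total biovolume. Your qPCR would give you Microcystis gene copies, but no total for the phytoplankton.

Every week or two, pool depth-integrated samples from three spots per pond at the same time of day, and preserve in about 1% Lugol's. Count around 400 units in a Sedgewick-Rafter chamber, concentrating thin samples by settling, and convert to biovolume by measuring about 20 cells per dominant taxon. Count Microcystis cells separately in a subsample dispersed by brief sonication or warm dilute KOH, since colony sizes vary enormously.

Look at some live material first, as colonies are easier to identify, and check that none are left floating after settling. Freeze a filter each visit too, in case you later want qPCR for toxin genes.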